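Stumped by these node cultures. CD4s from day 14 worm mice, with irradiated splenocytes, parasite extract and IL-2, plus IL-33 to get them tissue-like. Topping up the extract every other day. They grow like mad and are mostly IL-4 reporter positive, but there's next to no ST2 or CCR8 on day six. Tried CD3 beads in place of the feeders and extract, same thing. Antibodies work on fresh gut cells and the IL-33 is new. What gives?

Most likely it's the TCR stimulation. Extract and beads both favour proliferating IL-4 producers with little ST2, even with IL-33 present. Your cells were already primed in the mouse, so leave out the extract, feeders and beads.

Plate fresh total CD4s at 0.5 million/mL with 100 U/mL human IL-2 and 25 ng/mL IL-33. For more yield, add both IL-25 and TSLP at 25 ng/mL each, as neither helps singly. Keep a matched well on beads and one in IL-2 alone, and stain three and five days later. If ST2 rises mainly with IL-33 and no beads, you have your answer. You can also wash your current cells into IL-2 and IL-33, though ST2 may not recover. Removing beads is easier than clearing antigen-loaded feeders.

The next possibility is the starting population. Many IL-4 reporter positive cells in these nodes are Tfh cells, so the reporter alone doesn't establish that you have Th2 effectors. Check GATA3, CXCR5 and PD-1 on fresh cells, and if cytokines alone fail, start from sorted reporter positive, CXCR5 negative cells.

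CCR8 should rise too, though not to the level on tissue Th2 cells. Try staining it at 37°C, and judge success mainly by ST2+ cell numbers and by amphiregulin and IL-13 release in response to IL-33. If you need tissue levels of both markers, fall back on sorting Th2 cells from gut or mesenteric fat and holding them briefly in IL-7 and IL-33.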